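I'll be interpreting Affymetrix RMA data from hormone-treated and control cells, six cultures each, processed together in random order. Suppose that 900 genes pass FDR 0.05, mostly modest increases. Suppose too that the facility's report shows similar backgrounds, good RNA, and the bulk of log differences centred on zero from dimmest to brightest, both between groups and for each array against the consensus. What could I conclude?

Processing order is what a reviewer would query, but randomization answers that. A long, one-sided list of small effects does recall another problem: normalizing unevenly changed samples can leave a signal-dependent offset, probably because the method expects them to be alike. After RMA, such skew can make unchanged genes significant in numbers that dominate the list. That would call for lowess correction on a globally rank-invariant set.

But that explanation requires the main body of genes to leave zero somewhere along the intensity range. The report describes flat M-versus-A plots, for groups and individual arrays alike, so there would be practically nothing to subtract.

I'd keep the RMA values and the ordinary tests. I would conclude that the hormone changes the relative expression of roughly 900 genes, mostly upward, subject to the stated false discovery rate, and move on to what those genes do.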